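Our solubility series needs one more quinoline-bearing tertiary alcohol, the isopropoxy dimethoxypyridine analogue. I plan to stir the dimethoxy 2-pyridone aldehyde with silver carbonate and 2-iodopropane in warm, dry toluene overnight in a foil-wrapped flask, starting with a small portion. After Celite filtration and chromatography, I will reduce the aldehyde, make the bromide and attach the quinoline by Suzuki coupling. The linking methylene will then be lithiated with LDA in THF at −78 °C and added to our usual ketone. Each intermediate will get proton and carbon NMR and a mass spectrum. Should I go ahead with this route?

The pyridone can react at oxygen or nitrogen, and both products have the same mass. Silver carbonate, toluene and a secondary iodide all favour oxygen, though, and my planned spectra will settle it. An O-isopropyl methine carbon should appear near 68 to 70 ppm, against roughly 45 to 55 ppm on nitrogen, so the wrong isomer is unlikely to travel further unnoticed.

Some iodide may be lost as propene, and unreacted pyridone could stay on the Celite as its silver salt. Either would show as poor yield in the small first portion. Oxidation of such an electron-rich aldehyde seems unlikely in dry toluene, and the aldehyde proton will confirm that it survived.

Reduction should be straightforward. The bromide is the intermediate I trust least, since three alkoxy groups could encourage ionization, leading back to the alcohol or on to an ether, while strong acid could remove the isopropyl group. Ordinary cold bromination and a neutralizing workup should limit these reactions, and each would be obvious by NMR before I spent any quinoline partner. The ether should tolerate the basic Suzuki conditions.

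At the last step, LDA could remove the remaining pyridine ring proton, but the methylene between two heteroarenes gives a delocalized anion and should be preferred. The ketone could enolize, or the alkoxide could revert on warming, returning starting material. Those risks belong to the whole series, and I see little reason for an isopropoxy group to make them much worse. A modest yield of stereoisomers is plausible, but I only need enough for solubility measurements.

I will go ahead with the route as written, starting with the small alkylation and bringing the rest through once its spectra confirm the O-isopropyl aldehyde.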